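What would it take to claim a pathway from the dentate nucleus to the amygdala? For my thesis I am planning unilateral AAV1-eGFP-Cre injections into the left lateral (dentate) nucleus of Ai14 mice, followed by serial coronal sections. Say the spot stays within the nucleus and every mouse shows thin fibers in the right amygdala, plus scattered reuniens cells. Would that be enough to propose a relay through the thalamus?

No. You should expect that pattern, and it may not be cerebellar. With this virus and mouse line, some parabrachial neurons tend to be infected directly even when the spot seems to stay inside the nucleus. Ai14 responds to very little Cre, and both the amygdala and reuniens receive parabrachial input. Your relay is possible, but seeing the pattern in every mouse does not establish it, because every injection can leak. Here is how I would proceed.

1. Keep the volume low and aim dorsally, away from the superior cerebellar peduncle. This is practical, though not demonstrably better, and you may miss real targets. A volume of 120 nL covers most of the lateral nucleus yet can reach the interposed, vestibular and cochlear nuclei.

2. Since your thesis depends on parabrachial targets, mix in a Cre-independent marker that cannot cross synapses, in a color distinct from eGFP and tdTomato.

3. Go through the entire left parabrachial nucleus, its targets and the neighboring nuclei just listed. Parabrachial tdTomato alone does not demonstrate leakage, since the cerebellum sends axons there.

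4. Search for parabrachial cell bodies containing the added marker. They point to leakage or retrograde uptake. If there are none, leakage is less likely, but a trace of infection could still be present.

5. If some mice have substantial direct infection, start by leaving them out and seeing whether the amygdala and reuniens label persists in the others.

6. Set your map beside conventional tracing results. The red nucleus, superior colliculus, zona incerta, and motor and intralaminar thalamus should dominate, and you can report those as usual.

7. Test each leg separately. Trace retrogradely from the amygdala to see whether the proposed relay is labeled, and from that relay to see whether the lateral nucleus is labeled.

The last step matters most. Until both legs are confirmed, write up the amygdala fibers and reuniens cells as labeling of unresolved origin.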